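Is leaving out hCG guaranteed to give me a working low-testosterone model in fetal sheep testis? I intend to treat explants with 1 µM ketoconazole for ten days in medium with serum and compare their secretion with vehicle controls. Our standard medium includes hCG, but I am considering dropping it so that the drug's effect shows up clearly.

No, although it is a sensible thing to try. The concern comes from human fetal testis explants grown with serum. There, ketoconazole lowers testosterone without hCG, whereas putting hCG in every group can leave no clear suppression and hence no usable deficiency model. Support for that second point is sparse, and results vary from lab to lab. In sheep, treat it as a possibility. Your controls might also run down without stimulation, leaving little to suppress.

Take replicate pieces from three or more fetuses of the age you need, and test vehicle against ketoconazole in both versions of your medium. Keep early and late collections apart, since pooling can conceal fading controls. Work out the percentage fall against the same fetus's vehicle in the same medium.

If the fall is small in both media, try titrating ketoconazole while watching for toxicity. If unstimulated controls fade, try fewer days or the lowest hCG dose that sustains them, then recheck suppression. Drop hCG only if it weakens the fall and your controls last ten days without it.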